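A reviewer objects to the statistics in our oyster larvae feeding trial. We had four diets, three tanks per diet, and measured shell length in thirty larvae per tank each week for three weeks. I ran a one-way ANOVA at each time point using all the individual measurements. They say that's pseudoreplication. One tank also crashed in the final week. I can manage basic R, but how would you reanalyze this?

The reviewer is right. Diets were assigned to tanks, so you have three replicates per diet. I'd reanalyze with a mixed model.

1. Arrange one row per larva, with diet, week and tank as factors and twelve unique tank IDs.

2. Load lmerTest and emmeans, then fit `m <- lmer(length ~ diet * week + (1|tank) + (1|tank:week), data = d)`. The random terms account for repeatedly sampling tanks and for larvae sharing a sample. Check `plot(m)`, and log the lengths if spread increases with size.

3. Run `anova(m, ddf = "Kenward-Roger")`, which needs pbkrtest installed. The interaction tests whether growth trajectories differ among diets.

4. Get Tukey-adjusted comparisons with `emmeans(m, pairwise ~ diet | week)`. Degrees of freedom in the hundreds suggest miscoded tanks.

5. Keep the crashed tank's earlier data, but omit its final week, since any survivors are a biased sample. Rerun without that tank and report both results. If diet could have caused the crash, say so.

If you get a singular fit or prefer something simpler, run your weekly ANOVAs on tank means and Holm-adjust the three p-values. This is also valid, with eight residual degrees of freedom, or seven without the crashed tank.

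Some significant differences may disappear, so report effect sizes with confidence intervals and plot the individual tank means.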